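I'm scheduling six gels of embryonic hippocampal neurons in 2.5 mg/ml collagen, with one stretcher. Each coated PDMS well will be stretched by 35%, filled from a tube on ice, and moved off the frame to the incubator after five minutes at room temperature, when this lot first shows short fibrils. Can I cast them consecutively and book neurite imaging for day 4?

Your booking depends on cells surviving a sudden shortening of their surroundings. That becomes dangerous once the surroundings have solidified, probably because a continuous network transmits stress. A large stretch released after collagen sets can leave neurons that look fine initially but are mostly dead by day 3.

Your wells, however, come off the frame at five minutes, as fibrils first appear. The collagen is still partly liquid, and under those conditions neurons survive and align.

Go ahead and cast consecutively. Allowing three minutes for each changeover, six gels will occupy the stretcher for about 50 minutes. Give each its 30 minutes at 37 °C, add medium, and book day 4.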